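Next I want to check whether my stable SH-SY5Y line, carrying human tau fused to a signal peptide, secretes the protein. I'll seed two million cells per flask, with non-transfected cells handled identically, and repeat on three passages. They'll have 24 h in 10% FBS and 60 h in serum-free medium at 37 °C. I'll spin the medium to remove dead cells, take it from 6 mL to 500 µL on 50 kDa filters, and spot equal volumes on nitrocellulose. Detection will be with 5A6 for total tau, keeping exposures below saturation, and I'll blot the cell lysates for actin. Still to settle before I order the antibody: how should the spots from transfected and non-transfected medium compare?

Your two media will differ in one relevant way besides secretion: the transfected cells contain more tau to spill if they die. Sixty hours without serum will kill some, and spinning removes the bodies but not the protein already released. Even equal death in both lines therefore wouldn't cancel, and actin in the lysates won't measure that leakage.

The question is how much it could contribute. SH-SY5Y cells generally survive a few days without serum with modest losses. Leakage releases that fraction of the cellular tau pool once, whereas a working signal peptide sends newly made tau into the secretory pathway throughout the 60 hours. For leakage to dominate, you would need extensive death or very poor export. Neither is the likely outcome if the monolayers remain attached and healthy, and LDH in the unconcentrated medium would give you a simple check.

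The 50 kDa filter might also seem risky, since even the longest common tau isoform is only about 46 kDa, and glycosylated tau from your construct could be retained better than endogenous tau. However, tau is disordered and behaves as a much larger molecule than a globular protein of that mass, so useful retention is likely. Partial loss would weaken the spots without erasing the contrast. Glycosylation is also unlikely to hide the protein from 5A6, whose epitope near the N-terminus lies well away from the potential N-glycosylation sites.

You should see clearly stronger spots from the transfected medium across all three passages, with the non-transfected spots faint or near background. A faint control signal would be unsurprising, because SH-SY5Y cells make and release a little tau of their own. With healthy cultures, that contrast is reasonable evidence that your line secretes tau, and 5A6 is a suitable antibody to order as long as your construct retains tau's N-terminal region.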